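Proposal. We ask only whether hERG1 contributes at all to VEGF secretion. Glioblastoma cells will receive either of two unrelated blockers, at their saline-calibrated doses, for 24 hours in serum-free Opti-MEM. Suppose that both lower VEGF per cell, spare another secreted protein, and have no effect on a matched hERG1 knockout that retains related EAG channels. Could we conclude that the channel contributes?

Review. Off-target action is the customary objection, but the unresponsive knockout would answer it. I also considered your transfer of doses from one solution to another, which can leave an inhibitor weaker than intended. Even serum-free medium can sharply reduce a blocker's effect within minutes, perhaps by binding or breakdown, and that may well happen here.

Such a loss misleads when someone interprets an absent response, or takes the size of a response as the channel's whole contribution. You would be doing neither. Underdosing can shrink a real decrease in secretion, but cannot create one, and your question needs only a yes or no.

Proceed with the doses as proposed. Given the pattern you describe, you could conclude that hERG1 contributes to VEGF secretion in these cells, with no further calibration needed for that claim.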